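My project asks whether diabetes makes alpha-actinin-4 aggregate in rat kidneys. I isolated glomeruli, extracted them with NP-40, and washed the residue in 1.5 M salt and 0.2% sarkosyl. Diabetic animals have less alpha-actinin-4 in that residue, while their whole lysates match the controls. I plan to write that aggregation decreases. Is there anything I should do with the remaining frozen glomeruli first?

Extract them more stringently, because aggregation could actually have risen. Your residue probably contains mostly working alpha-actinin-4 bound to actin, whose loss could swamp any gain in aggregates. Pilot sequential washes with 0.5% Triton, 1.6 M sucrose plus Triton, 1 M NaCl with DNase, and 0.5% sarkosyl. Above all, adjust them until actin is undetectable and a known aggregate still survives. Compare the rats using that pellet. Your current blots support only a possible loss of cytoskeleton-bound protein and leave aggregation unsettled.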